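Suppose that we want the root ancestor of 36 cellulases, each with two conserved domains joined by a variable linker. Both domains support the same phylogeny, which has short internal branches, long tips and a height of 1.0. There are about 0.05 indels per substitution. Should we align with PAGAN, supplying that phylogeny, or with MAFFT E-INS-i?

Domain shuffling is the familiar danger, but the agreement between the domains gives no sign of it.

Notice instead that the first method is attractive for the realism of its inputs. Realistic inputs do not guarantee that an approximation improves everywhere, so it must be judged on the quantity sought.

Here that quantity is the root. In such families, a correct guide tree makes PAGAN's deepest reconstructions worse, despite improving most others. The effect is unexplained and the evidence comes from simulation, but the apparently more principled route is likely to yield the less faithful cellulase.

We therefore choose E-INS-i (`--genafpair --maxiterate 1000`), which accommodates several domains and recovers roots better than phylogeny-aware aligners. For a second opinion we give the phylogeny to PRANK, which it helps at every level. We then reconstruct from both untrimmed alignments on the trusted tree, record differences as uncertain, and distrust either ancestor if it is much longer than the living enzymes.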